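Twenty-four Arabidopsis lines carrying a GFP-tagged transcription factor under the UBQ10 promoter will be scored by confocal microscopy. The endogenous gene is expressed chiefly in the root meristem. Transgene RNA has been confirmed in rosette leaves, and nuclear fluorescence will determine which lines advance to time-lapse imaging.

Scoring will use root tips of equally aged seedlings at fixed microscope settings. Dark leaf nuclei will not disqualify a line, because a ubiquitously transcribed factor can be cleared from leaves yet persist in its normal domain. As this is untested for our fusion, we will initially image both organs against nontransgenic seedlings. For RNA-positive lines lacking fluorescence, live leaf protoplasts will be imaged after zero, two and four hours in 50 µM MG132 or DMSO. Nuclear signal arising only with MG132 will be recorded as probable proteasome-mediated loss.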